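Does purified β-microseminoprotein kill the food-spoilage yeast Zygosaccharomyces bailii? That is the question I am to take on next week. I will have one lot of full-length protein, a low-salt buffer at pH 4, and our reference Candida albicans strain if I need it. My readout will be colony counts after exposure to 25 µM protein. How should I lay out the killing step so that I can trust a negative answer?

Protein against buffer would leave a negative ambiguous. With C. albicans in low-salt acidic buffer, this protein can seem inactive until EDTA is added. I don't know that the same happens with Z. bailii, but it is a risk worth two more tubes, especially as leaving out calcium won't make my samples metal-free.

I'll set up buffer, 25 µM EDTA, 25 µM protein, and protein plus EDTA at 25 µM each. I'll start with 4,000–10,000 cells in 10 mM Tris and 5 mM glucose at pH 4, and plate after 4 hours at a temperature this yeast tolerates. Alongside, I'll run the same four conditions with C. albicans at 37°C.

If EDTA alone kills, I'll lower it and repeat. If only the combination kills, I'll report killing that requires EDTA. If neither yeast dies, I'll check the assay with known active material and then examine the lot. I will call Z. bailii insensitive under these conditions only if it survives both protein treatments while the same lot kills C. albicans.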